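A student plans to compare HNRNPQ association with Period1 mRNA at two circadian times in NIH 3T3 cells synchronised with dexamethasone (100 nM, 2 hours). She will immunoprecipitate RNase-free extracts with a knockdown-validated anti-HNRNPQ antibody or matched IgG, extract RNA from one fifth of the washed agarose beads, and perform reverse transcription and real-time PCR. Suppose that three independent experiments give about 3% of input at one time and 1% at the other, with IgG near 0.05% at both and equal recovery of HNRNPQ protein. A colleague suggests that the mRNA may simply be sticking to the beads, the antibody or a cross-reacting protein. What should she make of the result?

Your colleague's first two possibilities are what the matched IgG measures. It shares the beads, antibody framework, extract and washes, yet recovers only 0.05% of input. The specific antibody gives 60 times that at one time and 20 times at the other. Background would have to rise by about two percentage points to explain the difference, and it is both tiny and unchanged. Subtracting it leaves 2.95% against 0.95%, still threefold.

A cross-reacting protein deserves separate thought, because IgG lacks the specific antibody's binding site and HNRNPQ has a close RNA-binding relative, HNRNPR. To create this pattern, though, that protein would have to be precipitated efficiently, carry much of the recovered Period1 mRNA and change its association with time. Knockdown validation and equal HNRNPQ recovery do not strictly exclude this, particularly if validation was only by western blot, but nothing here points to it. Repeating the pull-down after knockdown would be the direct check if the antibody showed an extra band.

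The other difference between the samples is Period1 abundance, which itself oscillates. Expressing each pull-down against its own input accounts for that. Percentage recovery could still fall through saturation if the transcript outnumbered available protein, but that is unlikely for a scarce mRNA and an abundant RNA-binding protein. Taking one fifth of the beads scales both times and both antibodies equally, so it cancels in the comparison.

She should read the result as specific association of Period1 mRNA with HNRNPQ, with about three times as large a fraction of the transcript recovered at the first time. Nonspecific sticking does not explain it. She can report association with HNRNPQ-containing complexes, while a claim of direct contact would need a method such as UV crosslinking.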